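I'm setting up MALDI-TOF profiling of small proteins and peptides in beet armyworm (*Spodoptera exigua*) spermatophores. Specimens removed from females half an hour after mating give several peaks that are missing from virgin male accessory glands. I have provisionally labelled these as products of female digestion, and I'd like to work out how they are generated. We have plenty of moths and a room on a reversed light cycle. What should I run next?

First find out whether those peaks need the female at all. They could be her own peptides, fragments made by her enzymes, or material made entirely by the male. A spermatophore taken from her mixes all three possibilities.

Watch virgin pairs in your dark room, and coax each apart five minutes after they join. Move the male to a clean cup. The interruption does not stop him, and he will build the rest of the spermatophore on his own. Use your first few males to learn when growth ends, checking bulb, neck and filling against freshly dissected specimens. Lift off each finished spermatophore, freeze it immediately, and extract with protease inhibitors suitable for mass spectrometry.

Profile these alongside natural spermatophores and unmated tracts of both sexes. Expect that fragments may persist, since cleavage also happens in externally completed spermatophores. Fragments found there point to male proteases. Peaks confined to natural specimens suggest female involvement, although sample age could also explain them.

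Only one protein underpins this expectation, and female traces remain possible, so identify the key peaks by MS/MS before relabelling them.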